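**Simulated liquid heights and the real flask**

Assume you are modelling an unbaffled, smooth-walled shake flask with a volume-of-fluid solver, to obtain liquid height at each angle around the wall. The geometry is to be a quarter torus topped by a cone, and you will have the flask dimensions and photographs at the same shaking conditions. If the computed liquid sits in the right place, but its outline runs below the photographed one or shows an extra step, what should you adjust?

**First suspect.** Look at the kink where base meets cone. In OpenFOAM, with 40 mL of water in a 250 mL flask at 250 rpm on a 25 mm orbit, it lowers the crest and tail, by around 15 mm at worst, and produces a false shoulder. A tangent junction removes that shoulder and most of the height error. The size is not established for other conditions, vessels or solvers.

**What to do**

1. Rebuild the wall. For maximum inner radius R, corner radius r and cone angle α from vertical, run the base arc through 90° + α. Attach the cone at height r(1 + sin α) and radius R − r(1 − cos α).

2. Confirm that the rotating horizontal acceleration is (2πn)²d₀/2, where n is revolutions per second and d₀ is orbit diameter.

3. Use k-ω SST turbulence, since a laminar model can underestimate power input by half. A 140 µm first wall layer is workable, although it usually misses water's thin film.

4. Plot the height where liquid fraction crosses 0.5 against angle, sampling 50–1050 µm from the wall in 200 µm steps. An almost constant height indicates film, so move inward to the bulk liquid.

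5. Run the sharp and tangent walls with identical mesh settings, and overlay their outlines at several wall distances. A shoulder alone proves nothing, because smooth walls can give irregular tails at 450 rpm.

6. If only the sharp version runs low or has a shoulder, the junction is at fault. If the two agree, the kink is not the problem at that condition.

7. Allow for a small tail mismatch and a few millimetres of crest error. For anything larger, check sampling distance, wall mesh and real flask dimensions.

**Which wall to keep.** Retain a corner if the real vessel has one, or for comparison with an inviscid model that shares it, though that comparison cannot validate real heights. To predict heights in your smooth flask, keep the tangent wall.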